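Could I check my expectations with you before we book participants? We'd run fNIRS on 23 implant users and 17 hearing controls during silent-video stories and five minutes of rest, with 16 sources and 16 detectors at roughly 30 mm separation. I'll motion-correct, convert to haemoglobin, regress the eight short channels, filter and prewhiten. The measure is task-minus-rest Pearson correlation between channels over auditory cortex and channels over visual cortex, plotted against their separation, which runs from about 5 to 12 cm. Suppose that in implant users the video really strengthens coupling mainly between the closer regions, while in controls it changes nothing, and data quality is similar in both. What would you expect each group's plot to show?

I'll start with a patch of auditory cortex in an implant user. At rest, its activity drifts and its vessels follow a few seconds later. During the video, it fluctuates more closely with nearby visual regions, and haemoglobin follows that too. The light doesn't disturb it, and it is measured while the story is playing. Some activity might linger into rest, but haemodynamic recovery takes tens of seconds, so over five minutes I'd expect only slight dilution.

Could my closer channels simply be sampling the same tissue? A photon travelling between optodes 30 mm apart mostly stays in a curved band between them. Channels 5 cm apart share very little of that volume, and those further apart share essentially none. The geometry also stays the same during video and rest, so any small contribution should largely subtract out. To invent the effect, overlap would have to be substantial, change with the task and do so only in implant users, which I find implausible.

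Scalp vessels could respond to the effort of watching and correlate nearby channels. However, short-channel regression should remove much of that, and with similar data quality I see little reason for a large, group-specific remainder.

I'd expect the implant users' plot to slope downward, with positive task-minus-rest values near 5 cm fading towards zero by 12 cm. The controls' plot should be roughly flat and scattered around zero, even if their raw correlations decline with distance in both conditions.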